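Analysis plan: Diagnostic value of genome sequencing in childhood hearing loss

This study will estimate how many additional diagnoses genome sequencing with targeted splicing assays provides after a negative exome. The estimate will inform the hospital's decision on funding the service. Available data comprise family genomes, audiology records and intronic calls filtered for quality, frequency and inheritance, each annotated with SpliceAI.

Selection by SpliceAI alone could understate yield at any cutoff, because disruptive branchpoint variants can score zero. We will therefore also select substitutions and deletions overlapping experimentally mapped or predicted branchpoints, or their two upstream bases, requiring BPHunter scores of at least 3 and ranking them independently. New acceptor dinucleotides between branchpoint and natural acceptor will form another category, irrespective of strength. Both categories will have protected assay places. As the gain is unquantified, we will verify recovery of published examples and report yield by route. Diagnoses will require evidence beyond missplicing.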